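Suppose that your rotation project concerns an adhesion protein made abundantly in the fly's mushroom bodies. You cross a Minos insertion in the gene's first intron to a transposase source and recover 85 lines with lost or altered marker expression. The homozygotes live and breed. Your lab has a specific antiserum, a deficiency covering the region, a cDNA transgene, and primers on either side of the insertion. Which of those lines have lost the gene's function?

A PCR band reports only the approximate distance between two primers. It misses a few lost bases, and it says nothing about damage farther away. Minos can therefore excise completely, leaving intact exons, in a line with no detectable protein. Keep only the obvious deletions and you lose that line. So you look at protein first.

Begin by confirming that your staining disappears in a known null or in homozygous deficiency embryos. Then stain all 85 lines, as homozygotes or over the deficiency, alongside positive and null controls. This is the step that matters most. Run PCR too if you like, but never let a normal band eliminate a line.

On unsaturated images, calculate S, the structure's mean intensity minus background from the same image. Residual signal is (S_line − S_null)/(S_control − S_null). Set your cutoff from the variation among control animals. Keep reproducibly reduced lines, and drop those with normal staining and no other sign of a lesion.

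Next, cross candidates to the deficiency and, if possible, an independent null. Score staining and quantitative phenotypes against the corresponding heterozygotes. Keep those that fail to complement, and test rescue with the cDNA.

Now sequence the whole locus, introns included. Compare it with the parental chromosome and a precise excision, because the reference genome cannot separate new lesions from strain polymorphisms. That precise excision must itself have normal protein and phenotype. If you find only a small noncoding change, examine its conservation across Drosophila species, and keep a genetically confirmed allele however harmless it looks.

The evidence here is thin, and the frequency is unknown, so compare your own stains and bands. These tests implicate the gene without proving which change is responsible, and an undetected rearrangement remains possible. Blank staining could also mean a strong hypomorph, so confirm key results with an independent allele. Finally, antibodies miss inactive proteins that retain the epitope and isoforms that lack it. If yours proves unreliable, or you need a coding deletion, start with PCR and accept possible losses.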